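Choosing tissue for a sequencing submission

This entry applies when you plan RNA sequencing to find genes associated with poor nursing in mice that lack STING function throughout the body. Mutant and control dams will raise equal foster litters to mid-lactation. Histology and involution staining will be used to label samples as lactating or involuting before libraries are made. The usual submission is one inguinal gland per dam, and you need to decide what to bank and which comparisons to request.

A fostering STING mutant carries involuted and non-involuted glands at the same time. At mid-lactation, thoracic #3 has regressed while inguinal #4 retains normal involution markers. The usual submission would label the dam as lactating and leave the involuting tissue out of the sequencing entirely.

1. Match foster pups for age and weight, weigh them daily, record deaths and teat use, and replace losses. This keeps litter size comparable and gives you a nursing history for each sample.

2. Collect #3 and #4 from every mutant and control, and inspect the other three pairs. Control #3 is essential, since comparing mutant #3 with control #4 would confuse genotype with position.

3. At each position, freeze one side for RNA and fix the other overnight in chilled 4% paraformaldehyde. Note whether the two sides look alike, as one will stand in for the other. Never pool positions, which would blend regressed tissue with lactating tissue.

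4. Stain sections with H&E. Immunostain for pSTAT3, cleaved caspase-3 and pSTAT5 after 5 minutes in a pressure cooker in 10 mM sodium citrate, pH 6.0. These supply the structural and signaling evidence for the label.

5. Label each position separately. Use "involuting" where alveoli are lost, pSTAT3 and cleaved caspase-3 are elevated, and pSTAT5 is reduced. Do not treat strong β-casein as evidence of milk delivery, since #4 stains strongly even when pups grow poorly.

6. Request a genotype comparison within each position and a genotype-by-position test that accounts for pairing within dams. The dam is the replicate, and the latter test is what supports a regional effect.

7. If only #3 regresses, bank it on days 1–2 and from virgin and late-pregnant females. These samples help establish when the changes begin and whether the gland developed normally.

Submit two separately labelled samples per dam, and hold any order that contains only #4.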